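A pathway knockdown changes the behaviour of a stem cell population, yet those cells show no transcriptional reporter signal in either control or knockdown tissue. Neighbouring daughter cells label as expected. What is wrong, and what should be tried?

The labelled daughters show that the reporter works, but not that the pathway is off in the stem cells. It may miss weak or brief activity, or its enhancer may not work in that cell type. In the fly midgut, for example, Su(H)GBE-lacZ labels enteroblasts but misses the low stem cell Notch activity that E(spl)mβ-lacZ detects. Alternatively, the pathway may be active only in the daughters. Knockdown can then alter stem cell behaviour indirectly, through failed differentiation or changed feedback.

To look for missed activity, use smFISH for endogenous targets or a more sensitive reporter validated in your tissue, and check that the stem cell signal falls with knockdown. Also activate the pathway in those cells to see whether the original reporter can respond.

To test for an indirect effect, knock down separately in stem cells and daughters, scoring early because daughters inherit RNAi. If daughter-only knockdown reproduces the phenotype, the effect is indirect. Quantify the number and brightness of labelled daughters too, since a stable reporter can look normal after signalling has fallen.

If targets are unchanged in both populations, verify the knockdown and exclude an off-target effect with an independent reagent or rescue. Then deplete the pathway's transcription factor. A validated upstream phenotype that this fails to reproduce suggests a noncanonical function, which the reporter would not detect.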